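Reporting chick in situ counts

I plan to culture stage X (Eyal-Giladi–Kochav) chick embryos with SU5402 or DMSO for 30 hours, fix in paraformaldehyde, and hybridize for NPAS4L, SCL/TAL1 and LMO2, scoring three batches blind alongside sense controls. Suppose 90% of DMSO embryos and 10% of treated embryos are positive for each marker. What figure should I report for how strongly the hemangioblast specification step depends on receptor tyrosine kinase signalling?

Let's start with the arithmetic. Going from 90% to 10% positive is a fall of 80 percentage points, or about 89% relative to controls. To assign that to hemangioblast specification, we need both groups to arrive at that step with comparable mesoderm, so that everything upstream cancels in the ratio.

Would it cancel? At stage X there is no primitive streak yet. SU5402 inhibits FGF receptors, and FGF signalling is needed to form the streak and induce mesoderm. Our DMSO embryos will gastrulate, while many treated embryos will probably make little or no mesoderm. All three markers would then vanish together even if specification itself needed no receptor signal. If only one treated embryo in nine made the relevant mesoderm, and specification there proceeded normally, we would get exactly our 10%. Failure on that scale is entirely plausible at an effective dose, and sense probes cannot reveal it.

We also have to ask whether 30 hours means the same stage in both groups. These markers appear during gastrulation and just afterwards, so a delay of several hours could turn more treated embryos negative. And SU5402 inhibits only some receptor tyrosine kinases, notably FGFR and VEGFR2, so it cannot speak for the whole class.

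We therefore have no figure for the dependence of the specification step. We can report that SU5402 from stage X reduced marker-positive embryos from 90% to 10%, most likely largely through failed or delayed mesoderm formation. To isolate specification, we would add the drug after the streak has formed, around HH3, before marker onset, and compare stage-matched embryos. We would check Brachyury and confirm that posterior mesoderm has migrated out, since that movement also needs FGF, then measure marker expression within that tissue.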